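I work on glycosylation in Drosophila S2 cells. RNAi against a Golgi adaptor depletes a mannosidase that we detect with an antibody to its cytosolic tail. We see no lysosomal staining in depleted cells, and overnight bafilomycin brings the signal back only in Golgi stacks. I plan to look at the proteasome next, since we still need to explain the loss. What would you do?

I would test lysosomes directly first. Digestion can erase staining, while overnight bafilomycin may hold the mannosidase upstream of its usual destination. That effect varies, so check your fly cells.

Prepare lysosomes from control and RNAi cultures, each with and without a day of E64d, leupeptin and pepstatin A. None should receive bafilomycin. Confirm purity, then immunoblot for intact protein and short stubs relative to a lysosomal membrane marker. An RNAi-dependent increase points to lysosomal delivery, but may emerge only when the inhibitors slow digestion. Finding nothing leaves the question open.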